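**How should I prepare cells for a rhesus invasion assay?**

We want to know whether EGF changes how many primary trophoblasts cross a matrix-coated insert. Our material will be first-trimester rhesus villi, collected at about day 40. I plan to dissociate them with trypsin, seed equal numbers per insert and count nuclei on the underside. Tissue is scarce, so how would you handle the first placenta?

Most people would do two or three digests, stop before stroma could come out, and check cytokeratin 7 (CK7). In rhesus villi at 52–55 days, that leaves the more uniform cells behind. After Percoll and plating, rounds 1–3 are roughly 40% CK7-positive and vimentin-negative, whereas rounds 4–8 top 90%. Each has only about 1% vimentin-only cells. Around half the early culture carries both markers, which CK7 alone cannot reveal. Those cells might be trophoblasts too, but a nuclear count won't tell you which population crossed your insert.

Nobody can promise the same pattern at day 40, so use your first placenta to find out.

1. Mince the villi and rinse in PBS. Run eight trypsin rounds at 37 °C, saving each supernatant and redigesting the tissue.
2. Leave the first two unagitated for 10 min each, at 0.1% and then 0.2%. Agitate the other six for 30 min each at 0.2%.
3. Make separate pools of rounds 1–3 and 4–8, and clean them identically. One option is to bring serum to 10%, spin at 1000 rpm for 5 min at 4 °C, resuspend in medium, strain through four layers of gauze and two of nylon mesh, and spin down again.
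4. Load each onto 30%/65% Percoll steps and spin for 20 min at 1600 rpm. The g-forces aren't specified, so your rotor may need adjusting.
5. Wash the interface cells, count the viable ones and plate at equal density on collagen.
6. At 24 h, co-stain for CK7, vimentin and nuclei.

If the late pool disappoints, assess single rounds and combine the best, turning to early ones first only if the late pool has many vimentin-only cells or most of the yield came early. If it fills your inserts at about 90% or more CK7-positive, vimentin-negative cells, run the EGF experiment on rounds 4–8.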